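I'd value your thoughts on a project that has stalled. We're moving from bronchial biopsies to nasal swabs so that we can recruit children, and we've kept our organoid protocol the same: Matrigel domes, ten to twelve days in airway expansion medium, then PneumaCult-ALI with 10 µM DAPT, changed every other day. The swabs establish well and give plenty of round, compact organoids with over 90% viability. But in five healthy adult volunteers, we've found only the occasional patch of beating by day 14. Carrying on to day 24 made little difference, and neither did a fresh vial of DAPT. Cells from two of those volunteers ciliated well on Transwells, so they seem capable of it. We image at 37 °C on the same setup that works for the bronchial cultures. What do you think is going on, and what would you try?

I suspect missing lumens. Unlike bronchial organoids, nasal ones often stay solid, probably leaving no room for inward-facing cilia. That fits their compact shape and your Transwell success.

- After expansion, open the lumens with four days in Advanced DMEM/F-12 containing only 1% each of HEPES, GlutaMAX and pen/strep, refreshed on day 2. Check that lumens have grown, start your PneumaCult-ALI with DAPT and look for beating 6 to 10 days later.
- Break some current organoids open in warm medium and stain others for FOXJ1 and acetylated tubulin to find hidden cilia.
- If pretreatment fails, release organoids intact with cold recovery solution after expansion. Differentiate them sparsely in ultra-low attachment plates for 14 to 21 days to encourage outward-facing cilia.
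- Otherwise, differentiate on Transwells for four weeks, then film directly or make organoids from sheet fragments.

Pretreatment doesn't help in every lab, so compare the fraction beating with and without it in your two proven donors before recruiting children, and bank early passage cells.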